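A procedure meant to mark a whole population usually leaves some members untouched, and counting these as negatives shrinks the population's apparent contribution.

Developing mouse cortical neurons, for example, are classified by injecting tracer where their axons reach lower brain regions. Small injections miss the earliest-born group. If every unlabelled neuron is assigned to the other class, the apparent birth order can reverse.

Similarly, soon after a mouse heart attack, a fluorescent reporter misses most activated fibroblasts, probably because it lags behind the protein that it represents. The dark fraction contains many activated cells, which dilutes comparisons with the bright one. In both cases, lacking a mark is mistaken for lacking the property.

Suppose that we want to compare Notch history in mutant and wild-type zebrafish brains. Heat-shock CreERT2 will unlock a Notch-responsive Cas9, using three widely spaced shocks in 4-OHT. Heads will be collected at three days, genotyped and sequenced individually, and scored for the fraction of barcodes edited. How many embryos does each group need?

The calculation assumes that a few exposures equip every cell to report. Any that escape read as negative in both groups, compressing the difference. Here the shocks correspond to the small injection, and unrecombined cells to the dark fibroblasts. A real mutant effect could be dismissed. Unlike those fibroblasts, however, these cells hold no record that a better stain could reveal, so induction must improve first.

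Three spaced shocks seem barely better than one, which edits about a fifth of barcodes, probably because each recombines few cells. Instead, give 35 minutes at 37°C at eight hours, then 10 µM 4-OHT overnight. At 24 hours, place embryos singly in PCR tubes with 100 µl of that solution. Run 16 cycles of 25 minutes at 37°C and 45 at 28.5°C, refreshing the drug after four. Editing reaches roughly 80% in wild-type juvenile brains, with larger deletions and no evident extra mortality, though whole heads will probably read lower because they include non-neural tissue. The evidence is thin, so pilot both genotypes and calculate group size from the variation among cycled embryos.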